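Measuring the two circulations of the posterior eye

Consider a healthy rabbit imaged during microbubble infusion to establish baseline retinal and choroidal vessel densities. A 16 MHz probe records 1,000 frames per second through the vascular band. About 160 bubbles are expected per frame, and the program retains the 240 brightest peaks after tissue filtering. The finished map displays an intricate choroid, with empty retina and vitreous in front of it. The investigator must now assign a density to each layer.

An empty layer should not be interpreted until the data have been reconstructed without the detection cap. Ranking by brightness does not distinguish bubbles from clutter or noise, so 240 places may fill before any retinal bubble qualifies. Change nothing else, and compare retina with vitreous. Coherent vessels above that background identify a processing artifact.

The uncapped image also contains false localizations. Densities require a second, cleaner reconstruction:

1. Align frames by phase correlation.
2. Filter blocks of about 800 frames by singular value decomposition, cutting at the first inflection.
3. If tissue persists, high-pass near 50 Hz, or lower to preserve axial flow under about 2.4 mm/s.
4. Subtract the standard deviation of vitreous intensity throughout.
5. Process positive and negative temporal frequencies separately.
6. Localize with a Gaussian kernel, initially 3 × 3 pixels, avoiding any routinely reached cap.
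7. Link by optimal assignment, retaining tracks of at least 10 consecutive frames.

Support for these settings is limited, so confirm distinct layers, a nearly empty vitreous and plausible, unforced counts. Report a persistently blank retina as not reconstructed.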